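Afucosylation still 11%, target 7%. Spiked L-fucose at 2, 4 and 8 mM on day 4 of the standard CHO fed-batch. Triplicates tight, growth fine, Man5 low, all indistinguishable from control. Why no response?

I'd suspect the dosing first. A few millimolar fucose on top of a full glucose feed can look inactive, possibly because it stays scarce relative to glucose.

From day 4, replace 0, 8, 17, 33 and 67% of the glucose by mass with fucose at every feed. This doesn't work in every process, so keep your 8 mM spike for comparison. Monitor viability and osmolality, and reduce the fraction if glucose runs out. Choose the lowest share that works, since high levels can cost about 20% of titer, and confirm it in bioreactors. It may close only part of your gap.

Alternatively, FUT8 activity or GDP-fucose transport into the Golgi is limiting. If replacement fails too, measure GDP-fucose in control and treated pellets two days after dosing starts and near harvest. A rise without a glycan change puts the limit downstream. A low, unchanged pool suggests poor uptake or salvage.

Before another run, confirm the 11% by LC-MS, since a coeluting peak could create a false floor. Also check whether your number and the target both include high mannose.

If fucose falls short, I'd screen pH setpoints of about 6.85, 7.0 and 7.15, with and without a shift to 33°C, sampling glycans on days 7, 10 and harvest. Add a feed variant with different osmolality if there's room. These effects depend on the clone, so track titer and galactosylation too. If afucosylation climbs late, harvesting earlier may be enough.

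If nothing closes the gap, screen sister clones or overexpress FUT8. Check FcγRIIIa binding and ADCC first to establish how much those four points matter.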